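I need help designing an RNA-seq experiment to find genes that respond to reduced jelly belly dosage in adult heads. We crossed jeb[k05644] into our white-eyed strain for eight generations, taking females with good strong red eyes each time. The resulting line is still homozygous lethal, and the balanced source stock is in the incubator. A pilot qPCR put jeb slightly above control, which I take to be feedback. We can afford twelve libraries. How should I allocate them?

Hold the libraries until you have genotyped the line, because you have probably bred out the allele. In jeb[k05644], the jeb insertion gives orange eyes, while red comes from a second insertion on the same chromosome. They separate once the balancer is gone. Each is associated with homozygous lethality, so that check cannot identify your line. The red derivative can also have raised jeb mRNA, for unknown reasons, so sequencing it could give a convincing gene list for the wrong genotype.

1. Run a junction PCR with one primer in the transposon and one in flanking jeb DNA. Include a transposon-internal reaction and a genomic control, and test your line, the source stock and the white-eyed strain.
2. If your line gives the internal product without the junction, restart from the source stock. Further crossing cannot bring the allele back.
3. In every new generation, compare eyes among flies of equal age and sex. Found a separate line from each shade, especially the palest, and genotype the founders after they have bred.
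4. Continue with junction-positive lines. These may still hold both elements, so backcross until carriers give only one pigmented shade, then repeat the PCR.
5. Measure jeb mRNA in about six biological replicates per genotype. A true heterozygote may be down by only a quarter. Since ΔΔCt = −log2(expression ratio), that is about 0.4 cycles.
6. Sequence six independent head pools from verified heterozygotes and six from their white-eyed siblings, balancing genotypes across preparation batches. Keep the red-only line as an extra control when you check hits by qPCR.

The colour assignment is specific to this stock, so let PCR decide for any other allele. Sorting by eye can also miss tightly linked or similarly coloured insertions, and excluding those takes a copy-number assay or insertion mapping.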